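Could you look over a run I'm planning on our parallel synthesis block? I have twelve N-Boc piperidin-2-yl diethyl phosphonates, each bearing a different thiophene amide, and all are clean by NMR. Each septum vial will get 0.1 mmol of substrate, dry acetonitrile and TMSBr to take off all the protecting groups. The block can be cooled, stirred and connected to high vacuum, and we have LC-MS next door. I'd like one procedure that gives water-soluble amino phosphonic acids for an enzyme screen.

Put both 3-mercaptopropyl silica and triethylamine in every vial before the TMSBr goes in. With TMSBr alone, you should expect these substrates to give some N-alkylated product, possibly through the ethyl bromide released from the esters.

1. Weigh 3.5 equivalents of the silica into each vial with the substrate. That is about 290 mg at a loading of 1.2 mmol/g. Hold the vials under high vacuum for at least 30 minutes.
2. Add dry acetonitrile until every slurry stirs freely, followed by 0.60 mmol of triethylamine (6.0 equivalents). Stir for 5 minutes at room temperature.
3. Bring the block to 0 °C and add 0.50 mmol of TMSBr (5.0 equivalents) in acetonitrile dropwise to each vial. This keeps the base in excess.
4. Stir at room temperature for 12–48 hours, until the Boc group and both esters are gone.
5. For the workup, try filtering off the silica, evaporating, hydrolyzing the silyl esters in aqueous methanol and desalting by reversed-phase chromatography.
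6. Add 0.1 M aqueous HCl and freeze-dry to obtain the more water-soluble hydrochlorides.

Hold back some of each substrate, because yields vary widely even with the additives and can drop to about a fifth.

If you have time for a pilot, deprotect a few milligrams with and without the additives, quench, and look for a peak 28 mass units above the target. You can omit the additives for a substrate whose plain run lacks that peak. Keep them if only the plain run has it.

If both runs show it, mass alone won't identify it, since the monoethyl ester and the N-ethyl product weigh the same. Desalt the additive-treated sample, as triethylammonium salts have N-ethyl signals of their own, and record a proton NMR spectrum. An O-ethyl group calls for more time or TMSBr, while for N-ethyl you should try more thiol silica. If you skip the pilot, use both additives in all twelve vials.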